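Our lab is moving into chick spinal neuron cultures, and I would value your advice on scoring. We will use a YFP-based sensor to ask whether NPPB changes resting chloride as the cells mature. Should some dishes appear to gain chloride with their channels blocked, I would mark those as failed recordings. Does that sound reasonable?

Keep those dishes. NPPB raises the sensor's baseline in cultured mouse hippocampal neurons, and low external chloride removes the rise, going by a few cells with no pH control. In chick neurons, consider real accumulation possible without assuming it.

Repeat the vehicle baseline and drug application with gluconate replacing all but 8 mM of the bath chloride. A rise that persists needs pH and optical checks. Add this repeat at every age that shows an increase, and score increases that disappear as probably chloride.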